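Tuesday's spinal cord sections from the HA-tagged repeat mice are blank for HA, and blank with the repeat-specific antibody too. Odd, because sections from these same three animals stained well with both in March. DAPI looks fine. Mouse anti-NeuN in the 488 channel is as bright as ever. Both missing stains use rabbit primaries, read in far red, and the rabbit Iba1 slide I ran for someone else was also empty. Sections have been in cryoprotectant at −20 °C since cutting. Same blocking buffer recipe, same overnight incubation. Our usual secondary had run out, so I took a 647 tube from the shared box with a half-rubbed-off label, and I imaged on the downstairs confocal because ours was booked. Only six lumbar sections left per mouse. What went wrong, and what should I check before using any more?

The unlabelled 647 secondary is the likeliest culprit: it is probably not anti-rabbit, or it has gone off. Three rabbit primaries failed together while NeuN worked, so your tissue is very likely fine. The other real possibility is the far-red setup on the downstairs confocal, since that changed too.

First, put Tuesday's slides on your usual confocal with the March settings. If the signal appears, it was the microscope and you've lost nothing. If yours is still booked, image a known good 647 slide downstairs, checking that the 633 or 640 nm laser is on and the detector covers roughly 650 to 720 nm.

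If the microscope is fine, get a fresh, clearly labelled anti-rabbit 647 and test it on the Iba1 slide or spare tissue stained for Iba1. Don't cut into your remaining sections until that works.

You can probably rescue Tuesday's sections, because the rabbit primaries should still be bound. Soak the coverslips off in PBS, wash, reblock and apply the new secondary at about 1:500 for 2 hours at room temperature. If the signal is weak, repeat the primary overnight. Should the mystery tube have been anti-mouse, you'd see a NeuN pattern in far red, so blank sections suggest another species or a dead reagent. Either way, take it out of the shared box.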